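An organic chemist naturally assumes that spare reagent is harmless. When ketones in river organic matter are tagged with ammonium acetate and cyanoborohydride, however, a heavy dose labels fewer of them than a moderate one. The reason is unknown, and better conversion comes from waiting longer.

A yeast geneticist may likewise expect that more auxin receptor will clear a tagged protein more thoroughly. The strongest expression can instead leave more behind, possibly because the protein and the degradation machinery end up on different receptors. In neither field does the largest input guarantee the largest return.

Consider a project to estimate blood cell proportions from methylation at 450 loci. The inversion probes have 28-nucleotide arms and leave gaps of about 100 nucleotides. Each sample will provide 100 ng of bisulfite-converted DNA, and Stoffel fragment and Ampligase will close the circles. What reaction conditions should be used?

The open choice includes an input that seems safe to oversupply, but systems with competing outcomes often perform best under moderate drive. Nucleotides take the place of the tagging reagents or receptor, and filled circles take that of tagged ketones or cleared protein. A concentration chosen from the polymerase's Km may therefore deliver far fewer usable reads than predicted, and sound markers may be discarded. Faster synthesis might displace the ligation arm or extend misbound probes, though neither explanation has been tested.

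The analogies cannot locate the optimum. In practice, inserts can be plentiful at 5–50 nM dNTPs and scarce at 500 nM, so begin with 50 nM for 16 hours at 50 °C. Published experience is mixed, which makes a sequenced pilot of all three concentrations necessary. Library concentration is a poor guide, because empty circles contribute to it. Rank conditions by insert fraction and then by target coverage, and design the cell estimates to tolerate losing about half of an unbalanced panel.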